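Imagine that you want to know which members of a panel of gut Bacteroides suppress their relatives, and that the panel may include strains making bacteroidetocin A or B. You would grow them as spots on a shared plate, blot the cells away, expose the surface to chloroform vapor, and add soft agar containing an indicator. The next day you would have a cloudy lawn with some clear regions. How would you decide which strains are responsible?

Most of you would look for a circle and name the strain at its center. With these two peptides, however, you will often get streaks and ragged islands, and some can be far from the cells that made them. Ignore those shapes and you lose a producer. Award them to the closest spot and you may reward a bystander.

So mark where the cells were before you remove them, look at the entire dish, and leave doubtful clearing without an owner, even when it covers a mark. Strains already known to make these peptides belong on separate plates from the outset.

Now, here is the part to remember. To learn the source, you must leave only one candidate in the dish. Retest each alone, in duplicate, and blot, chloroform, and overlay an empty plate in exactly the same way.

If the empty plate develops gaps, mend your technique. If nothing clears, the observation remains unconfirmed. If there are only compact zones, read them normally. And if scattered clearing returns only with one candidate, call that strain a producer and keep it apart.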